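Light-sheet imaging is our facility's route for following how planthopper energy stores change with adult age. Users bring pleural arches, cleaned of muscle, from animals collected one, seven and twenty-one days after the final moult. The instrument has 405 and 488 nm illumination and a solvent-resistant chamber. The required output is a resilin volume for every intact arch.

1. Begin with wide-field ultraviolet pictures through a DAPI cube, which provide your reference for where resilin lies.
2. Give the resilin its own label by incubating overnight in Acridine Orange, made to 0.01 mg/ml in PBS with 1% Triton X-100. A 405 nm sheet makes chitinous cuticle shine blue just as a confocal beam does. Without a label, cuticle growth could be mistaken for added resilin.
3. Pass the arches through ethanol into methyl salicylate to reduce scattering, after checking that the optics tolerate it and that a spare arch keeps its dye.
4. Acquire the label at 520–580 nm under the 488 nm sheet. Cuticle contributes weakly here, so set the background from unstained arches of each age.
5. Acquire autofluorescence at 410–465 nm under the 405 nm sheet to show the cuticle.
6. Mask the labelled resilin first, since both materials can appear blue, and assign leftover blue voxels to cuticle. Convert counts using the calibrated voxel volume.
7. Compare masks with the reference pictures at every age, and vary the threshold to see whether the trend holds. The dye is not specific to resilin, and its validation is only visual.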